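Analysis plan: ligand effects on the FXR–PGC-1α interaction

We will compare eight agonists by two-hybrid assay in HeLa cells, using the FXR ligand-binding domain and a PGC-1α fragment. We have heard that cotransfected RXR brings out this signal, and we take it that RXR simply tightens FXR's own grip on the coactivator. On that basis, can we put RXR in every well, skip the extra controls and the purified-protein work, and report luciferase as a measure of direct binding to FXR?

The usual approach reads a two-hybrid signal as binding between the two fusion proteins, but that reading is unsafe when a third protein is needed to see it. In HeLa cells, even obeticholic acid gives no apparent signal with this pair until RXR is added, although Gal4 provides the DNA binding. Stronger binding of ligand or coactivator by FXR is one possible reason. Another is that RXR itself binds PGC-1α and helps link it to FXR. The shortcut assumes the first, so we will proceed as follows.

1. Each well of a 96-well plate will receive 5 ng VP16–FXR, 5 ng Gal4–PGC-1α and 50 ng pG5luc. Empty vector will keep total DNA constant.
2. RXR will be expressed without a Gal4 or VP16 fusion. We will titrate around 5 ng, a provisional amount borrowed from transactivation assays, and select the lowest effective dose.
3. The first plate will carry vehicle, a strong agonist and a weaker agonist, both with and without RXR. We will tabulate baselines beside fold changes so that a change in background is not mistaken for a change in ligand response.
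4. Every ligand will also be tested with empty VP16 vector plus RXR. This establishes whether its signal depends on the FXR hybrid. It does not exclude bridging, which would also depend on FXR.
5. Once an FXR-dependent response is confirmed to need RXR, all eight agonists will be compared at the same RXR dose. None will be called inactive on the strength of wells lacking it.
6. Any statement about what FXR binds by itself will rest on purified protein. Wells without the RXR plasmid cannot serve that purpose, because the cells may make their own.

We will report the cell-based ranking as PGC-1α recruitment in the presence of RXR, and retain the purified-protein experiment for the question of direct binding.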